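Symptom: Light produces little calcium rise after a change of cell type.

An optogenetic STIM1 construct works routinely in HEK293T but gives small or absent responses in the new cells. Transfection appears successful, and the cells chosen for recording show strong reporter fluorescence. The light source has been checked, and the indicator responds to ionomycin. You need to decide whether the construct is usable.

Possible cause: There may be too much actuator for the available Orai. Responses can drop as expression climbs, so transfecting harder or choosing still brighter cells may deepen the problem. This is known from one β-cell line and should not be assumed for primary β-cells or neurons.

Check: Record across the full reporter range, counting faint cells and nonresponders. Take F0 before activating light, preferably with a red indicator and a near-infrared reporter. Calculate (F − F0)/F0 at a set time, initially about 100 seconds for a human actuator. Plot both this value and the baseline against brightness, and test the correlations two-sided. A rising baseline suggests dark activity, which you can check through nuclear NFAT in dark-fixed cells.

Remedy: If dim cells do better, express the actuator with Orai of the same species on one transcript, using a modest dose. The fix has worked when bright cells respond again and brightness makes little difference. Alternatively, reduce actuator expression, which is the right choice when you are studying the endogenous channels.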